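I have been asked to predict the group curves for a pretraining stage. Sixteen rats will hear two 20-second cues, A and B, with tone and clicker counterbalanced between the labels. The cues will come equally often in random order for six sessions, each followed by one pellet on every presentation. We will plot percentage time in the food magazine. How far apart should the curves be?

I will have one readout for sixteen individuals, which makes me pause. When something comes in several forms and I record just one, an apparent absence may only be my blind spot. With a rewarded and an unrewarded cue, overlapping time curves could conceal rats that discriminate by entering more often or sooner.

For that to happen, though, there must be a difference in reward for them to learn. Here A and B earn the same pellet with the same probability after the same delay. No response style can reveal knowledge of which cue pays better, because neither does. Any preference for tone over clicker is balanced across the labels.

I expect the two group curves to rise together and differ only by sampling noise. I will plot mean magazine time by cue and session, as planned, and take overlap at face value.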